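When does a neuronal stain stop measuring neurons? I've been reading about cultured pieces of retina, where axon regrowth is scored as the area stained for βIII-tubulin. After a loss of blood supply, more glial support cells crawl out, and some carry that protein too. A separate glial stain is needed to avoid calling them regrowth.

What I take from this is that an injury can change which cells contribute to a marker's signal, precisely in the group I care about.

Now for my own job.

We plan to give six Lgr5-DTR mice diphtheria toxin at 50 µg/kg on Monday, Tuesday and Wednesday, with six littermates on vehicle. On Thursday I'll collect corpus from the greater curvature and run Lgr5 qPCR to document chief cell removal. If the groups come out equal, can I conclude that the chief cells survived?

Like tubulin in the retina, Lgr5 would be identifying cells in damaged tissue. Chief cells correspond to the axons, and the remaining gland and isthmus cells to the glia. Lgr5 responds to Wnt signaling, and chief cell loss raises stromal R-spondin 3, which probably induces it in those neighbors. I'd be crediting their transcripts to dead cells and calling a success a failure.

So equal values wouldn't establish survival. The retina can't tell me the size of the error, but on this schedule the whole expected drop can vanish despite almost total ablation. Since other labs report mixed results, I'll check by fixing a strip from each stomach. Lgr5 in situ would pick up the survivors too, so I'll stain for gastric intrinsic factor (GIF) and count cells in vertically cut glands. Success will mean near-complete loss of basal GIF-positive cells relative to vehicle, with histology showing that they're physically missing.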